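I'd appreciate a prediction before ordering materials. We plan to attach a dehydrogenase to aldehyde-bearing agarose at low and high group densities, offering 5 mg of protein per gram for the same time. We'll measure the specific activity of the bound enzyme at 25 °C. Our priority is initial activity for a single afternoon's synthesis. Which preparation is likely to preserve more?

Thinning out the reactive groups leaves more backbone facing the protein, so it is worth asking what that backbone does. If it offers many sticky contacts, it can bind and disable an enzyme by itself. That is probably why sparsely functionalized lignin can give much poorer activity than densely functionalized lignin.

The reversal needs a hydrophobic surface, though, and you are using agarose. It is hydrophilic and adsorbs very little protein, which is exactly the condition that the conventional advice assumes.

Expect the low-density beads to preserve as much activity per bound milligram or more, because fewer attachments mean less chance of distortion. Start with those, follow the ordinary coupling procedure, and assay the washed beads as planned.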